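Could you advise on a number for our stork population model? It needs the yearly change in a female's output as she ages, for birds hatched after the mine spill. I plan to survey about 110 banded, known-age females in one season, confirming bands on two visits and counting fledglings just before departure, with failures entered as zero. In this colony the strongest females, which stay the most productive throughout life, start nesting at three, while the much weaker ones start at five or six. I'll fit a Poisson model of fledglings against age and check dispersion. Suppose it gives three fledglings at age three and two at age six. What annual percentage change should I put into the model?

A Poisson model with a log link turns the age slope into a proportional change. Going from three fledglings to two over three years gives (2/3)^(1/3), or about 0.874, a fall of roughly 13% a year. But a single season compares different females, so that describes ageing only if the age groups are otherwise alike.

Are yours? The three-year-olds are all strong early starters, whereas the six-year-olds include the much weaker recruits. Could that explain the whole drop? If strong females always fledged three and weak ones always fledged one, an equal mix at six would average two without any bird declining. Individuals could even be improving with experience. Checking dispersion won't separate these possibilities.

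So don't enter minus 13%, because this survey cannot supply your number. Follow the same females across seasons and estimate the within-female age slope, allowing for year and age at first breeding. Meanwhile, model early and late starters separately, use zero change as an explicit placeholder, and test slopes on either side.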